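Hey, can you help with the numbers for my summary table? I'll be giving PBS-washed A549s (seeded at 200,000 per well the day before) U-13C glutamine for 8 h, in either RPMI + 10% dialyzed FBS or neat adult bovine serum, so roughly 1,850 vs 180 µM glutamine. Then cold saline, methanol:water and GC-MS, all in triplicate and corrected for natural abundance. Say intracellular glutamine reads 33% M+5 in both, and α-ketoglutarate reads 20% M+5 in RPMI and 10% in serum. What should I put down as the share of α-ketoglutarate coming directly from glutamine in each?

I'll start with what M+5 means here. Glutamine keeps all five carbons on its way through glutamate to α-ketoglutarate, whereas carbon that goes around the TCA cycle comes back mostly as lighter isotopologues. The direct share is therefore α-ketoglutarate M+5 divided by glutamine M+5. Since you have intracellular glutamine at 33% in both conditions, the tenfold difference in supply needs no further correction.

My one hesitation is whether 8 h is long enough in serum. If label spread more slowly there, 10% could be a point on a rising curve, and I'd underestimate glutamine's contribution. The matching glutamine enrichments suggest that the precursor has equilibrated, but they don't prove that the larger glutamate pool, which exchanges rapidly with α-ketoglutarate, has caught up.

How slow would it have to be? For serum to be heading towards the same 20% and reach only 10% by 8 h, the labelling half-time would need to be about 8 h. In proliferating cells such as A549s, I'd roughly expect these pools to have half-times of tens of minutes to a couple of hours. Even at 2 h, labelling would be about 94% complete, which would only move the serum estimate from 30% to 32%. A smaller glutamine input also needn't mean much slower turnover, since other carbon sources feed the same pool. I don't think a lag is a credible explanation for a twofold gap.

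I'd put down about 61% for RPMI (20/33) and about 30% for adult bovine serum (10/33). Label the column as the share of α-ketoglutarate derived directly from glutamine, with a footnote saying that it is M+5 α-ketoglutarate normalised to intracellular M+5 glutamine at 8 h.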